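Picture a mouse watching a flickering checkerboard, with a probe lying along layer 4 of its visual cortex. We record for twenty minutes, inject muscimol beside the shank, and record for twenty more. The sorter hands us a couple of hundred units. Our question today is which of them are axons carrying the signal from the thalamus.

Most people would choose whichever units ignore the drug, but that discards real axons, which can slow by about 80%. An axon firing twenty spikes a second might manage only four. What gives it away is that its neighbors hardly fire at all. So find those survivors, average their waveforms across the probe, and look for a slow, broad second peak after the spike. Then switch off the thalamus and confirm that they stop. Labs have had mixed results here, so run that check before trusting the pattern on your own rig.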